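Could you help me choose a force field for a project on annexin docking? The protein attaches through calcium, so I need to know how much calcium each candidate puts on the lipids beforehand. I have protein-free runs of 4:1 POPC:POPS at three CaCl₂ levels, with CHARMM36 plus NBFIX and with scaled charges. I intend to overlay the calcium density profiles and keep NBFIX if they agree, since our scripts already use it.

Base the choice on direct contacts. NBFIX changes whether calcium touches a lipid, and hydrated ions can lie just as deep as coordinated ones, so matching profiles could conceal quite different docking surfaces.

1. Select the phosphate and ester carbonyl oxygens, plus the POPS carboxylate oxygens. Calcium can favour the carboxylate under NBFIX, so omitting it would bias your choice.
2. Confirm that the first calcium–oxygen radial distribution minimum is near 0.325 nm in both models.
3. Count each ion within that periodic distance of any selected oxygen once per frame. Average, then divide by the total number of lipids.
4. Plot this against bulk concentration, taken as 55.5 M times the calcium-to-water ratio farthest from the bilayer.
5. Compare contact durations, and verify repeated binding and release.

Prefer the model closer to experimental binding data for your composition, if any exist. NBFIX underbinds on pure POPC, but results with POPS vary, and your two affinities may prove similar. Headgroup order parameters cannot settle the matter, because these models describe the serine headgroup imperfectly.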